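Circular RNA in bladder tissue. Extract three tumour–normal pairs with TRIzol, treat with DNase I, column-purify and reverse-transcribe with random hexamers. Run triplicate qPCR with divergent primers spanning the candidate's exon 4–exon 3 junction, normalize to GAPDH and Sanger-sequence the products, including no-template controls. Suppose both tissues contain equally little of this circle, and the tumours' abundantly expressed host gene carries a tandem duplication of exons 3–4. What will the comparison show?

Divergent primers amplify any template in which exon 4 is followed by exon 3. Back-splicing creates that arrangement, but so does ordinary splicing of a gene with those exons duplicated in tandem, which yields a linear message running 3–4–3–4. DNase I removes the genomic DNA but leaves this RNA intact, and random hexamers copy both linear and circular molecules.

The tumours will therefore show a much higher GAPDH-normalized signal, falsely suggesting that the circle is upregulated. Because the host transcript is abundant and the circle scarce, most of that signal will come from linear RNA. Sanger sequencing will show the expected junction, which is identical in both forms, and the no-template controls will stay clean.

To separate the two, compare RNase R-treated and mock-treated RNA, with known linear and circular controls. The tumour excess should largely disappear on digestion and should also partition with poly(A)-selected RNA. Confirm the duplication by measuring exon 3–4 copy number in paired genomic DNA. The true circle levels do not differ.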